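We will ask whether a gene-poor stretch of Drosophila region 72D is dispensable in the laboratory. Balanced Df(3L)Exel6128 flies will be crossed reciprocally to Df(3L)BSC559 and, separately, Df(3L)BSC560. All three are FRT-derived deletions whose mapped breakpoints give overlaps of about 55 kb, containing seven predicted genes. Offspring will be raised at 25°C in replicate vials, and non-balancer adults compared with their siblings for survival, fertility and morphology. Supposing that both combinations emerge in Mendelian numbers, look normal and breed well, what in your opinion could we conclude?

A fly carrying two overlapping deletions has no copy of the DNA they share, while the flanking regions removed by only one deletion remain present in a single copy. The non-balancer offspring therefore test the complete loss of about 55 kb. FRT-derived deletions have breakpoints defined by their starting insertions, so the missing interval is known precisely. Using different deletion chromosomes together also avoids making unrelated recessive mutations homozygous, and the second combination gives a useful check on the first.

The point most worth considering is maternal rescue. The balanced mothers carry one intact copy of the region and could load their eggs with RNA or protein that carries the offspring through an essential early step. Reciprocal crosses do not remove this possibility, because the mother is heterozygous in both directions. The fertility test does address it, however. Females lacking the interval cannot supply its products to their eggs, so if they breed well, no maternal product from the region is indispensable. A gene whose maternal and zygotic products could each substitute for the other would be formally excluded only by progeny lacking both, but that does not alter the result for the flies tested.

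Balancer siblings are a reasonable comparison because they share the same vials and parents. Balancers can reduce viability somewhat, which limits the measurement of small fitness differences, but they could not make a lethal, sterile or visibly malformed deletion class look healthy. With balanced parents on both sides and balancer homozygotes dying, roughly one third of the adults should be non-balancer.

You could conclude that the shared interval, including the seven predicted genes and the noncoding DNA within it, is dispensable for survival, fertility and gross morphology under your laboratory conditions at 25°C.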